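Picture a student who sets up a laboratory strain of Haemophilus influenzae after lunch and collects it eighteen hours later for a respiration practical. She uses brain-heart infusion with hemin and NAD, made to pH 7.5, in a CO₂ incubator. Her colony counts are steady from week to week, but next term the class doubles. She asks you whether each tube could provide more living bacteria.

These bacteria acidify their broth, so morning counts reflect who survived the night. Choose your starting pH for that survival, and look well above the growth optimum. They grow well from pH 9.0, leaving around four times her usual live yield. Have her inoculate freshly supplemented broths equally at 7.5, 8.5 and 9.0, plate at eighteen hours on three occasions, and keep whichever gives the most colonies per milliliter. Cloudiness counts the dead too. She needs that check because the evidence covers few conditions. And avoid this with added ornithine, which can drive pH lethally upward.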